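Dear colleague,

A pharmacologist would assume that blocking a cell's background transporters more thoroughly must leave less uridine inside it. Yet control cells can end up with more, possibly because their own uridine is trapped and gets counted too. The general difficulty is that finding a substance in a cell doesn't tell you how much has lately arrived.

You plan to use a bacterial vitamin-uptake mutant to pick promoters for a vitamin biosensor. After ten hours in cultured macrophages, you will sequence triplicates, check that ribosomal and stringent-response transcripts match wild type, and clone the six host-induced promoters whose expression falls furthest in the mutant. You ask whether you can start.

Your housekeeping transcripts resemble that uridine: their presence says little about fresh supply. Nothing need be trapped in your case, since proportions can hold steady while all synthesis dwindles, so no blank will expose the problem. A mutant unable to induce anything would hand you six promoters that may have no particular connection with the vitamin.

Please test an unrelated switch first. Put an anhydrotetracycline-inducible fluorescent reporter into both strains and confirm it in broth. Treat separate macrophage wells at one and ten hours with 300 ng/mL for two hours, including vehicle controls and viable counts. The first pulse checks delivery, and the second checks responsiveness when you harvest. If live mutants respond only early while wild type responds both times, they have gone quiescent. Start cloning only if they still respond late.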